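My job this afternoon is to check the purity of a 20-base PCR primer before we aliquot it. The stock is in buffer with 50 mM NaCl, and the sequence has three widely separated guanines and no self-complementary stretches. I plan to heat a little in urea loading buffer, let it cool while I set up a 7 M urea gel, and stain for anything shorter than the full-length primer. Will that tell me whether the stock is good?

Does the wait matter? It would with guanine-rich or unknown sequences. Given salt, some guanine-rich strands fold within minutes of cooling, stay folded in 7 M urea and pass for shorter DNA. For those I would desalt, heat at 90 °C for five minutes and load at once. But I know this sequence, and three scattered guanines cannot make that fold. It has no hairpin to form either, so I can read faster bands as shorter material. I'll heat the sample, let it cool and run it beside a size marker as planned.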